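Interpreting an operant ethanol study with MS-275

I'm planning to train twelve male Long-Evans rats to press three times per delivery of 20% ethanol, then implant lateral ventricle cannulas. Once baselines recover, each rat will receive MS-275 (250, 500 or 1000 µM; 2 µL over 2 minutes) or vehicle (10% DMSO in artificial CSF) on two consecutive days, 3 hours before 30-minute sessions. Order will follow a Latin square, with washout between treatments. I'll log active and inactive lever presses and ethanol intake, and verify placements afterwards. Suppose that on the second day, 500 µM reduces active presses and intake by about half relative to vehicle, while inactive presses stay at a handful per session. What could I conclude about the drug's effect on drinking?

Let's follow the drug first. We put 2 µL of 500 µM into the ventricle, which is 1 nmol, or about 0.4 µg. It mixes with CSF, some enters tissue, and some drains into blood, where the amount is trivial. The DMSO takes the same route in vehicle sessions, so we have accounted for it. Any effect is probably central, although we cannot assign it to a region.

Next, the rat has to reach the lever and press. Could it simply be too clumsy or sluggish? A handful of inactive presses leaves little room for a fall, so that lever offers weak reassurance. But halving a well-practised, three-press response over 30 minutes would take substantial impairment. We are giving a small dose of an HDAC inhibitor, with no expected direct sedative action, three hours beforehand, and the Latin square spreads surgical and order effects across treatments. Motor impairment is possible but an unlikely explanation. Normal first-press latencies and within-bout speeds would weigh further against it.

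Finally, presses become deliveries, and deliveries become grams per kilogram. Ethanol can be left in the cup, so if we calculate intake from deliveries, the two measures are really one observation, and we should check for leftovers. To erase this result, though, vehicle rats would have to abandon about half their earned ethanol while treated rats drank all of theirs. That is implausible in trained animals.

We can therefore conclude that intraventricular MS-275 at 500 µM roughly halves operant ethanol self-administration on the second treatment day, most likely through reduced ethanol seeking or consumption rather than an inability to press. Whether the effect is specific to ethanol is a separate question, which sucrose self-administration at a similar response rate would address while also testing for motor impairment and malaise.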